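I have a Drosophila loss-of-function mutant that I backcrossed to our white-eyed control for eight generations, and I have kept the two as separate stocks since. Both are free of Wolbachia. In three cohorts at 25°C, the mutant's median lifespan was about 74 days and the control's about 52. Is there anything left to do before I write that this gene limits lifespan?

Test both stocks for Nora virus, clean them, and repeat the comparison first. This common, often symptomless infection passes through feces and can persist in one stock despite backcrossing and replication. A control that loses a fraction f of its life gives an unaffected mutant an apparent gain of f/(1−f), plausibly 30–60%. Healthy flies can reach 70–90 days, so your 52 is the number that needs explaining.

1. Run RT-qPCR on flies at least three weeks old, with a positive control and a host reference gene. Ideally include Drosophila A, C, and sigma viruses.
2. If either stock is positive, soak embryos of both in 3% bleach for three minutes, then rinse twice in distilled water, one minute each.
3. Let bacteria return from fresh food, never from untested flies' feces.
4. Allow at least two generations and retest. Handle clean stocks separately and test aged flies from every cohort, because reinfection happens.

Compare medians from three new cohorts by ANOVA. If the gap holds, try genetic rescue. If the control catches up, your claim is unsupported. Evidence for the size of Nora's effect is limited, so let this repeat decide.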